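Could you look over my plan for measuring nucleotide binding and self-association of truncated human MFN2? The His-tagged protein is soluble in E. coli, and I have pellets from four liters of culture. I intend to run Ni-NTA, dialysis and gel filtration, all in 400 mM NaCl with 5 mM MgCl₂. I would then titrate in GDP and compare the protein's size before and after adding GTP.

Change your buffers before lysing. Yours would leave MFN2 loaded with host nucleotide and largely dimerized, obscuring both responses you want to measure.

Leave magnesium out, use 1 M NaCl for lysis and all through Ni-NTA, and dialyze overnight in 800 mM NaCl, still without magnesium. Keep everything at 4 °C and pH 7.5. Make both changes, as neither has been shown to suffice alone. Bring in 5 mM MgCl₂ and 150 mM KCl only at gel filtration. Before assaying, verify monomers by light scattering and empty sites by HPLC of denatured protein.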